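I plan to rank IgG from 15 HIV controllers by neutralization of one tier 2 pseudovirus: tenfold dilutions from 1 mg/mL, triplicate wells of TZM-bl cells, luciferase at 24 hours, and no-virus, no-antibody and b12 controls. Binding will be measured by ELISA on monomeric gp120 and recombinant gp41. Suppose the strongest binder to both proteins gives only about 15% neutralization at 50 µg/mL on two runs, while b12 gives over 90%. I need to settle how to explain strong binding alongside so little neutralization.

I start with what each assay presents to the antibody. Monomeric gp120 exposes surfaces that are buried in the functional trimer, and recombinant gp41 largely displays post-fusion or otherwise non-native epitopes. Infection raises abundant antibodies against both. Neutralizing a tier 2 virus requires engaging its mostly closed trimer, so ELISA strength need not predict neutralization.

Could TZM-bl cells be missing real activity? They lack Fc receptors, and some antibodies to the membrane-proximal region of gp41 look more potent when those receptors are supplied. But such antibodies still neutralize in ordinary TZM-bl cells, and they are uncommon, while most gp41 binding targets non-neutralizing regions. The b12 result doesn't test gp41 sensitivity specifically, but it shows that the assay detects entry inhibition of this virus. For the cells to explain the result, this donor would need a dominant, unusually assay-dependent specificity, and nothing here suggests one.

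I also wonder about dose. Only a small fraction of total IgG is Env-specific, perhaps roughly a percent or a few, so 50 µg/mL of donor IgG is not equivalent to 50 µg/mL of monoclonal b12. A minor neutralizing population could appear at higher concentrations. That limits how broadly I can call the sample negative, but it doesn't make this measurement wrong. If 1 mg/mL is the final concentration in the top wells, those wells will address it.

My reading is that the binding comes mostly from antibodies to epitopes that are absent or inaccessible on this virus's functional trimer, with too little neutralizing antibody against this strain to matter at that dose. Since 15% is close to assay background, I would report strong binding with little or no neutralization, and an IC50 above 50 µg/mL. I would rank donors by their neutralization curves, without extending the conclusion to other strains or to Fc-mediated functions.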